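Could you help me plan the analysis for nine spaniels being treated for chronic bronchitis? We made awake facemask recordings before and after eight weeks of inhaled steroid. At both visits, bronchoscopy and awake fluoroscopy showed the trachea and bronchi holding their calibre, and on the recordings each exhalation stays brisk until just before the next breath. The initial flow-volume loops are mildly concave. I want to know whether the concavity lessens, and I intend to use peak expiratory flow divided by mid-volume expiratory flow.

Your index suits this question, so go ahead with it. Loop shape can mislead when severely collapsing bronchi produce a rush of air followed by a lengthy dribble, because the dribble occupies almost none of the volume axis. Your dogs' airways stay open and their flow remains brisk to the end, so there is no such phase to lose. Bronchitis itself can account for the concavity.

Confirm calibration, baseline and mask seal for both visits. Have someone unaware of visit order select five to ten calm breaths from each recording, excluding coughs, sighs and panting. For every breath, divide peak expiratory flow by the flow when half the tidal volume has been exhaled. Take the median for each visit, subtract each dog's first value from its second, and report the paired change with a confidence interval.

A falling ratio is consistent with less scooping. Show representative loops, respiratory rate and tidal volume too, since breathing effort affects shape. Without untreated controls, be cautious about crediting any change to the steroid.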